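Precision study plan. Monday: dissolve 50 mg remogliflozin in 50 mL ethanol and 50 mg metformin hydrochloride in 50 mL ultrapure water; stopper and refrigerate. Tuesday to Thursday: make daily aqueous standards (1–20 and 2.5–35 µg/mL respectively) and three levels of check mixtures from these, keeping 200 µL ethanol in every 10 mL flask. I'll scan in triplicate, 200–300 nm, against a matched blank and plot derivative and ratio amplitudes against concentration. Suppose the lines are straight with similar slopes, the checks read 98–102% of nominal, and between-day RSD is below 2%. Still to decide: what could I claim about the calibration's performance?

The obvious reading is that the calibration is linear over both ranges, resolves the two drugs in mixtures, and is repeatable across three days.

What could undo that is the shared origin of the standards and checks. If Monday's stocks deteriorated, both would weaken together, and checks read against each day's line would still come out near 100%. But the raw amplitudes would reveal the change: loss of absorbing drug would lower the slopes, and ethanol evaporation would raise those for remogliflozin. The slopes are similar. Substantial change is also unlikely over three days in stoppered, refrigerated flasks, particularly for metformin hydrochloride, which is very stable in water. Stocks should reach room temperature before pipetting, as usual.

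A weighing or purity error would likewise be shared by standards and checks. It would rescale every concentration by the same factor, leaving linearity and RSD unchanged. The 98–102% therefore describes recovery relative to these stocks, which is what is needed to show that each drug can be read in the other's presence. Solvent differences offer no competing explanation, because every flask and the blank contain 2% ethanol.

The straightforward reading holds. I can claim linear derivative and ratio responses over 1–20 µg/mL remogliflozin and 2.5–35 µg/mL metformin hydrochloride, recoveries of 98–102% in laboratory mixtures at three levels, and between-day RSD below 2% over three days. I will report the daily slopes, intercepts and residuals, and state that working solutions were prepared daily from one stock of each drug. On that basis, the calibration performs well for measuring the two drugs together in solution.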